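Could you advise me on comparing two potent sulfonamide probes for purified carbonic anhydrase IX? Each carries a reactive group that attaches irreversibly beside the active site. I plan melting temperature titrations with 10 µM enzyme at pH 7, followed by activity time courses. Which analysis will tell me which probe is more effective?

Use ordinary inactivation kinetics. Melting plateaus at 1:1 complicate Kd fitting for some reversible picomolar binders, but your probes attach irreversibly. Complete modification would explain a plateau, and no equilibrium Kd applies.

Incubate dilute enzyme with several excess concentrations of each probe, and follow remaining activity against a solvent control. Fit each decay for kobs, then fit kobs = kinact[I]/(KI + [I]). If the rates do not saturate, take the slope against concentration as kinact/KI. Choose the probe with the larger kinact/KI.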